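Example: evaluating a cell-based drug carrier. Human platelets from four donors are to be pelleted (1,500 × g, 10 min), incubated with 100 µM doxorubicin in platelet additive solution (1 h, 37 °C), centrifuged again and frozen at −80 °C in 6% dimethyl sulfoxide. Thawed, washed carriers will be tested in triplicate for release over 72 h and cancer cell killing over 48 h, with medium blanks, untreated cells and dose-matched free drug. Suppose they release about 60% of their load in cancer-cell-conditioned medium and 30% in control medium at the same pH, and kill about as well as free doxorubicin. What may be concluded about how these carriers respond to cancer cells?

One concern is whether thawed carriers still behave as platelets. Freezing at −80 °C in 6% dimethyl sulfoxide is an established preservation method, typically recovering roughly 70% of platelets. Some surface GPIb and aggregation response are lost, but many receptors remain and procoagulant activity is retained or increased. Wholesale destruction would tend to empty the carriers in both media, whereas these retain 70% of their load in control medium. Both arms also share the same freezing history, so it is unlikely to explain the difference.

A second concern is that spent medium might starve the carriers into leaking. At an assumed 10⁸ platelets/mL, glucose consumption would be very roughly a few millimolar over 72 hours, against 11 to 25 mM in common media. Conditioning would have to consume most of that supply, which is unlikely unless the cultures were overgrown or the medium low in glucose. Acidity, the more obvious cause of extra doxorubicin release, is already matched.

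The killing assay discriminates less well. Free doxorubicin enters cells within hours, while exposure lasts two days. Release of 30% to 60% would put available drug within roughly twofold to threefold of the free dose, and the curves would converge where killing saturates. Similar killing is therefore consistent with the release data, but does not require targeting.

The supported conclusion is that the thawed carriers hold active doxorubicin and release about twice as much in response to cancer-cell-conditioned medium, independently of pH. Factors shed by the cells are the likeliest cause, with procoagulant vesicles among the candidates. Claiming cancer specificity or a particular activation route would take further work, using medium conditioned by non-malignant cells, vesicle-depleted medium and early release measurements with platelet or thrombin inhibitors.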